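Biochemists studying LC3B naturally assume that its faster gel band is protein attached to membrane lipid. However, the activating enzyme also makes a soluble intermediate that can migrate there. Omitting the enzyme that completes the attachment exposes this, because a band remains when no product is possible.

Neuroscientists face a similar difficulty with amyloid precursor protein. Its full-length and secreted forms run nearly together, and an antibody recognising both makes the secreted form seem more plentiful than it is. Both assays merge separate substances because they sort by only one property.

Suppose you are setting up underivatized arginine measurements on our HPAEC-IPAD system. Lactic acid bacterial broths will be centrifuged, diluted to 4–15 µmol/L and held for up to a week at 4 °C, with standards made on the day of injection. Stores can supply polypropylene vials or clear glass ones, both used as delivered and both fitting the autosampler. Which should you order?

This assay sorts only by retention, and arginine has very little. Whatever travels with it will raise its apparent amount. The early peak corresponds to the shared band, a signal from the vial to the unwanted protein form, and stored water to the reaction that cannot make product. Dilute, long-held samples will be overstated most.

Order polypropylene. Despite its reputation for adsorption, unwashed glass adds a co-eluting peak, of roughly 0.6 µmol/L at first and 2.5 after a refrigerated week. These estimates are thinly supported, so measure your own. Because the interferent comes from the container, prevention is easier than separation.

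1. Use polypropylene for samples, standards and blanks. A slight, stable negative signal may appear.
2. Inject water from each vial type in use, fresh and after your longest hold.
3. Convert any peak to apparent arginine, b, and keep samples above 20b for a bias below 5%.
4. If glass is unavoidable, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. This cleans up fresh blanks, but you must still test stored ones.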